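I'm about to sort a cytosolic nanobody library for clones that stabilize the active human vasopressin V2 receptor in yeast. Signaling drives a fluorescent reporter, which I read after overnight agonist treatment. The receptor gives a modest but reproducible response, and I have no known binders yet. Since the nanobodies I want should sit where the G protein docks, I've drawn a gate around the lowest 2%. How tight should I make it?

Reporter output scales roughly as surface receptor times signaling per receptor, and a nanobody can change both. Pocket binders sometimes raise agonist responses twofold to more than tenfold, apparently by chaperoning receptor to the surface, while others inhibit. Without benchmarks, collect both tails separately. Re-sort bright cells without agonist, keeping those at control baseline. Retransform clones from both pools and measure basal and stimulated output against an irrelevant nanobody. Evidence for enhancement is narrow, so check surface receptor, specificity and agonist-affinity shifts yourself.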